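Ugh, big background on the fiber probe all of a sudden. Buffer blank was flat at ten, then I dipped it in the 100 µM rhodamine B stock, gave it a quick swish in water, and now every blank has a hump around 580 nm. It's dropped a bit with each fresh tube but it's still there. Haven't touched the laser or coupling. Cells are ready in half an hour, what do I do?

That's rhodamine stuck to the tip, and ten minutes should clear it.

- With the laser shuttered, swirl the tip in three fresh tubes of ethanol or isopropanol, a minute each, covering everything that got wet. Use mild detergent if the probe can't take alcohol, and avoid acetone, which attacks adhesives.
- Wipe the face and ferrule with moistened lens tissue, then rinse well with water and buffer.
- Read fresh buffer in a new tube, since the old blanks are contaminated. If the hump remains, try five minutes in dilute detergent and rinse again.

If it still won't clear, swap probes, or subtract a small, stable residue using blanks before and after each sample. Keep that tip out of the cell medium if dye is still leaching. Next time, about 1 µM is plenty, measured last.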